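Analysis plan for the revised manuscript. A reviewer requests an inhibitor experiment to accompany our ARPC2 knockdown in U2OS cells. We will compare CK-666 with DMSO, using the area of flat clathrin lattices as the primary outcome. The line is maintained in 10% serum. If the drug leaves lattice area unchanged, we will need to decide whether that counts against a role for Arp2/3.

Treatment will take place in low serum. Dosing in 2–10% serum can leave extensive branched actin intact, which could create a false disagreement between inhibitor and knockdown. Attached cultures will receive DMEM with 0.1% fetal bovine serum for about 18 hours, and subsequently L-15 with 0.1% serum and 200 µM CK-666 for 4 hours. These conditions inhibit Arp2/3 strongly in U2OS cells without eliminating every network.

The reference group will be DMSO-treated cells starved on the same schedule. We will not reuse the fed controls from the knockdown, because low serum with vehicle produces a modest lattice enlargement of its own.

Before interpreting area, we will examine platinum replicas of both groups and calculate the proportion of lattices in contact with branched actin. Contacts with unbranched filaments will be excluded.

Enlargement beyond the starved reference will support a role for Arp2/3. Unchanged area with branches still common will be reported as inconclusive. We will count unchanged area against that role only where the replicas show that branched actin is largely absent.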